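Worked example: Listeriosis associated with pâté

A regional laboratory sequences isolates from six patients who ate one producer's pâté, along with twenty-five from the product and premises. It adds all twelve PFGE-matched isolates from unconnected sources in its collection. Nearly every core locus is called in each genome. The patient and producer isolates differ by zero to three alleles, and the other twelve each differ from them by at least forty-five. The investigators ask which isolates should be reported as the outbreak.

Distance rules become unreliable when an unrelated isolate lies about as close to outbreak members as they lie to one another. A cutoff may then admit it, and UPGMA, which assumes equal evolutionary rates, may join it ahead of a divergent member. Such data call for judging clades on a rooted neighbor-joining tree.

Here the greatest internal distance is three alleles and the nearest outsider is forty-five away. The source is well sampled, and missing calls cannot explain the tight cluster. With so wide a gap, the choice of clustering algorithm is unlikely to matter.

The laboratory should therefore follow its ordinary procedure. It counts pairwise differences at loci called in both isolates, draws its usual UPGMA dendrogram, and applies the seven-allele cutoff. The six patient isolates and twenty-five producer isolates form the outbreak, and the other twelve are excluded. The report gives both distance ranges, together with the food histories, traceback and routine whole-genome confirmation. No special comparison of trees or calling methods is needed.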